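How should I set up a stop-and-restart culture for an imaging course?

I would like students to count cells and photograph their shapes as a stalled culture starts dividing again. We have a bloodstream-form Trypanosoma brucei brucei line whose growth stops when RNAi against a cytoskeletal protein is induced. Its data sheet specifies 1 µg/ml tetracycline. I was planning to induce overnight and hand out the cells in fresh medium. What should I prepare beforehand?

Above all, find the smallest dose of doxycycline that stops your line completely. Your data sheet's dose is meant for keeping RNAi on and may be several hundred times what arrest requires. Even slight carryover could sustain the knockdown, leaving the class watching cells that never restart.

Tetracycline sounds easier to remove because it is less stable and binds the repressor more weakly. However, doxycycline at around 300 pg/ml can give full arrest and still wash out well enough for recovery. Tetracycline takes about 2 ng/ml and is reportedly less reproducible.

Rehearse the following before the course.

1. In medium made with tetracycline-free serum, compare 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline with the data sheet's induction.
2. Repeat the growth curves and pick the lowest concentration that always matches full induction. The lower doses matter, because one successful dose doesn't tell you whether less would do.
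3. Treat cells at about 3×10^5 per ml with that concentration for 12 hours.
4. Spin them down, wash in 20 ml of medium, and resuspend without inducer but with selection drugs.
5. Measure density and target mRNA for three days or longer. Don't give up after a flat first day.
6. Challenge the regrown culture with 1 µg/ml tetracycline. It should stall again, and continued growth suggests escape from RNAi.
7. At washout, also plate tenfold dilutions of induced cells and washed, uninduced controls. Cloning efficiency is −ln(fraction of empty wells) divided by cells plated per well. Comparing the two tells you whether students will see most cells restart or only a few.

The suggested doses and timings rest on a single VSG RNAi line. Doxycycline's consistency advantage hasn't been quantified, and failed washout at high doses is a plausible risk that remains unproven. Your cytoskeletal defect may also be irreversible, which is another reason to rehearse.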